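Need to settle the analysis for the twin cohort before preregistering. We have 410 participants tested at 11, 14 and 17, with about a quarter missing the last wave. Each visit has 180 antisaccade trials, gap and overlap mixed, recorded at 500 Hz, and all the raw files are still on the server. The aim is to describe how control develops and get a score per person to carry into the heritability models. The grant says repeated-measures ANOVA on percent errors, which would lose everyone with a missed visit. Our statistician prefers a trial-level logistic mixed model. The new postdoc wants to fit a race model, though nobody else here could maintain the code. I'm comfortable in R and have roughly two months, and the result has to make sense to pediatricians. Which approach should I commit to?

Commit to the trial-level logistic mixed model. It keeps incomplete cases, assuming they are missing at random, and gives pediatricians predicted error percentages by age. Leave the race model for a later paper.

In lme4, fit categorical age by gap/overlap condition, with random intercepts for family, person and person-visit. Add a person-level linear age slope, preregistering its removal if the fit is singular.

Error rates mix reflexive glances, rule lapses and response timing, so preregister a secondary model adding a spline of cue-to-saccade time by age, keeping fast responses. Compare when accuracy recovers, and estimate lapses only from plateaus. Timing varies between tasks, so check that each age has enough fast trials and levels off.

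For heritability, use each person's overall level from the primary model, since three waves give noisy slopes and 180 trials give noisy curves. Extract scores from a refit without the family term, which would otherwise pull co-twins together and distort twin correlations. Report their reliability, because noise lowers heritability.

Check whether earlier performance predicts dropout, and keep the grant's ANOVA as a sensitivity analysis.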